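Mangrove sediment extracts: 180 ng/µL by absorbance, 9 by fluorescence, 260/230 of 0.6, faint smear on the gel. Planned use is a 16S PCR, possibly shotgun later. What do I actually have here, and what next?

You most likely have about 9 ng/µL of DNA in a good deal of humic material. Humics absorb at 260 and 230 nm, explaining both the inflated absorbance and the low ratio, although guanidine carryover or RNA may contribute. Trust the fluorescence, allowing that humics can make it read somewhat low. The faint smear fits a modest yield sheared by bead beating, which is fine for 16S.

The low ratio alone is no reason to re-extract, since what absorbs UV may not inhibit the polymerase once diluted, and a short 16S target needs little template. Try the PCR now with 1 µL of neat, 1:10 and 1:100 extract per 25 µL, adding BSA at 0.4 µg/µL. Include your extraction blank, a positive control and the same positive spiked with extract. If dilutions work better than neat, or the spiked control fails, you have inhibition. Use the least dilution that works reliably across samples.

If nothing amplifies, clean an aliquot on an inhibitor removal column, or with magnetic beads if the extract is nearly colourless. Failing that, re-extract with a soil kit, using about 250 mg and spinning off the salty pore water first.

For shotgun, a good 16S band doesn't show that the extract is clean enough, so freeze an aliquot now, then clean and requantify it before library preparation. You have enough for most short-read kits, provided the smear lies mostly above 1 kb. Aim for a 260/230 near 1.8, though the ratio is unreliable at low concentrations. Long reads would probably need a gentler, larger extraction.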